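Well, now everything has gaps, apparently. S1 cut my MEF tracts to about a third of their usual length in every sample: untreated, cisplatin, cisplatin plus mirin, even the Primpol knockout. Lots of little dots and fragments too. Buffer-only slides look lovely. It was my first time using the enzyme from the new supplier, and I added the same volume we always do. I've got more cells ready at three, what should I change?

You're almost certainly overdigesting. S1 stocks vary widely in concentration between suppliers, and excess enzyme cuts intact duplex DNA too. Your good buffer-only slides argue against a handling problem.

1. Compare the units per microliter on both tubes and recalculate the dose. The usual condition is 20 U/mL for 30 minutes at 37 °C. Make a fresh intermediate dilution if the volume is tiny.

2. Keep your established buffer, typically 30 mM sodium acetate at pH 4.6, 10 mM zinc acetate, 50 mM NaCl and 5% glycerol.

3. Use the three o'clock cells for a titration, since nominal units may not transfer exactly. Try 0, 2, 5, 10 and 20 U/mL on untreated and cisplatin-treated wild-type cells, plus the treated knockout if you have enough. Include any leftover old enzyme, and stagger additions so digestion times match.

4. Choose the dose that shortens cisplatin tracts while leaving untreated and knockout tracts close to their buffer-only lengths. Dots should be obvious at a glance, and about 50 tracts per sample will narrow the choice.

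If even the lowest dose shreds the DNA, dilute another tenfold or return to the old supplier. Don't score gaps from the first run.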